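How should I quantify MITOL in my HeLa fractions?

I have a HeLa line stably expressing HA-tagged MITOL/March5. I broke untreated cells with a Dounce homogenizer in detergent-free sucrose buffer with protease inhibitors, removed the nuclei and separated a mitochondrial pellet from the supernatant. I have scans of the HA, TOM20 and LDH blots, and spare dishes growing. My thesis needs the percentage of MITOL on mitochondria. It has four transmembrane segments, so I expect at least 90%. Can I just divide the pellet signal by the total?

Best answer: Those bands arise from two things: where MITOL was in the cell, and what happened to it after lysis. Despite its four transmembrane segments, a substantial share can detach during fractionation and appear as cytosol. Expect signal in both lanes, and don't count on 90%. Your calculation could underestimate the mitochondrial share, and there is no fixed correction factor.

A plausible cause is p97/VCP, an ATPase that extracts MITOL from damaged mitochondria and may keep working in the homogenate. Protease inhibitors would not stop it. I would use your spare dishes as follows.

1. Add the p97 inhibitor NMS-873 to the lysis buffer, starting at 10 µM, and work quickly on ice. Don't pretreat the cells, as that blocks real relocation.
2. Homogenize a matched sample with vehicle alone.
3. Remove nuclei and spin at 3,000 × g for a mitochondria-rich pellet. Spin that supernatant at 100,000 × g for a peroxisome-rich pellet, keeping the final supernatant.
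4. Blot equal cell equivalents of the input and all fractions for HA, TOM20, PMP70 and LDH. The first pellet will include peroxisomes, but the second should be nearly free of mitochondria.
5. Check that the three MITOL signals add up to the input. Divide the final supernatant by that sum for the released share. Separately, divide the second pellet by both pellets for the peroxisome-rich share.

If the inhibitor lowers the released share, release after lysis is likely. Otherwise, titrate it and see whether release grows as the homogenate stands. Clean markers cannot settle this, because MITOL can leave while TOM20 stays.

The inhibitor and stepwise spins together give usable fractions, but the inhibitor's own benefit and the mechanism are unproven. Confirm the location by imaging intact cells, ideally with an endogenous tag.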